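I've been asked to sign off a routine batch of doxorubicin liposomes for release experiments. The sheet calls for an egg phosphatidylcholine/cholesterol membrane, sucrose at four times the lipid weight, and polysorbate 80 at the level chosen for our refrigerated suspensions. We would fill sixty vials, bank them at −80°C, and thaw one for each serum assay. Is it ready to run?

I notice that an ingredient chosen in the cold room is heading for the freezer. Good behaviour in liquid doesn't establish that an additive will survive freezing, protectant or no protectant, and a suspension that survives may still release differently. If our surfactant fails, I lose sixty vials. If the kinetics shift, I attribute to fresh liposomes a rate that they don't have.

My grounds come from ciprofloxacin liposomes. There polysorbate 80 agglomerates the lipid on freezing despite sucrose, while polysorbate 20 and Brij 30 don't, and the difference is unexplained. Those two chiefly add a burst, and the remainder releases at around half the unfrozen rate because the drug crystallizes. I can't assume either outcome with our lipid and drug.

So I'll hold the batch and test-freeze all three surfactants at several concentrations, with unfrozen and surfactant-free frozen controls. I'll look for deposits and increasing haze at thawing and after thirty minutes. Then I'll measure free drug at zero and thirty minutes in serum, and approve only a recipe whose burst and subsequent rate both suit our experiments.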